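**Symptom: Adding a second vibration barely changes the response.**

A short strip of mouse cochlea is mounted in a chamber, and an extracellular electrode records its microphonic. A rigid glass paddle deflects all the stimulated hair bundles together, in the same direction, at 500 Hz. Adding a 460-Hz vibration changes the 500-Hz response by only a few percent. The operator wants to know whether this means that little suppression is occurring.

The usual approach is to read a small change as weak suppression, and its flaw is that strongly suppressed currents can be hidden if they were already canceling each other. That happens in round-window recordings from intact cochleas. A second tone close to the first acts at the traveling-wave peak, where phase varies rapidly from cell to cell.

Here, one paddle moves the bundles together. No traveling wave spreads their phases, so their currents add and the usual reading is right: there is little suppression. Shifting the second frequency up an octave would offer no advantage in summation.

Keep both frequencies and proceed normally.

1. Confirm that the paddle delivers the commanded motion.
2. Analyze a 100-ms window, which holds whole cycles of both vibrations.
3. Increase the 460-Hz displacement gradually toward transducer saturation, interleaving trials of 500 Hz alone.
4. Report suppression in decibels as 20 log10(amplitude alone/amplitude with both), measured at 500 Hz.
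5. If the response never falls, apply a transduction channel blocker. A signal that persists suggests pickup from the actuator.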